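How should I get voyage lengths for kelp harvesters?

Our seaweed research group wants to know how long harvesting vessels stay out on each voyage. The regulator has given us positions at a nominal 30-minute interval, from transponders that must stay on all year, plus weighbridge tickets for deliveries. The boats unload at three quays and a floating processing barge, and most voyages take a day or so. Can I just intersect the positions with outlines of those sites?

Infer unloading stops from the vessels' movements as well as from fixes inside your outlines. Transponders go quiet even when required to stay on, and a silence spanning a delivery fuses two voyages. Marking it as suspect gives you neither duration. In trawling, something like one trip in eight can be missing an in-port endpoint. Your rate may differ, so tabulate gaps by location first. If those near landing sites are negligible, outlines will do.

Otherwise, give each site, including the barge, its own zone, small enough to exclude harvesting. For each gap, work out gap − (d1 + d2)/v, using the distances to the site before and after it and the transit speed. A boat vanishing inbound 4 nautical miles away and reappearing outbound at 4 miles, seven hours later, has six spare hours at 8 knots. Split there and look for a matching ticket.

Put arrival 30 minutes after the earlier fix and departure 30 minutes before the later one. Using the gap's midpoint would count unloading as voyaging. Tune thresholds for each site on known voyages, since trawler settings may not transfer.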